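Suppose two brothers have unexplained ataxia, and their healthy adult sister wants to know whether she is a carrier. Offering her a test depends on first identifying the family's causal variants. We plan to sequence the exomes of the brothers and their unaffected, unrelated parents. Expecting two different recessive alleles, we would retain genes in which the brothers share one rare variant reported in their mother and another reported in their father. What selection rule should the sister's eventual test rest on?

Let the causal alleles be A, from the father, and B, from the mother. Inheritance puts both in each brother, but the analysis sees only calls made from reads.

The planned rule therefore needs six successful calls: A and B in each brother, A in the father and B in the mother. A carried allele sometimes goes uncalled, and an adjoining homopolymer may contribute. If either parental call fails, the gene is excluded although all four calls in the brothers are right.

Removing the two parental conditions removes that route to failure. What remains is the rule to use: retain any gene with at least two heterozygous variants common to both brothers, each with frequency below 0.01. Splice regions and genes without a disease association count.

This rule does not establish that the variants lie on opposite chromosomes, so origin is assigned second. A variant reported in neither parent stays under consideration while we inspect their reads, which can disclose it. Sanger sequencing then confirms segregation, and RNA analysis tests any suspected splice effect.

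We will select from the brothers' calls and test their sister for the confirmed pair.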